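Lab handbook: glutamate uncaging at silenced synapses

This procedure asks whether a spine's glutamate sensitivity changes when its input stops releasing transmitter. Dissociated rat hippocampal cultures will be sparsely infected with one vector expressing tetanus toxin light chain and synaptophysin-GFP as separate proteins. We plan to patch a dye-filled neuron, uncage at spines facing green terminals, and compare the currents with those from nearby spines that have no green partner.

Uncaging bypasses the terminal, so missing GFP is your only evidence that a control input works. In these cultures, many terminals without intact VAMP2, the fusion protein the toxin cuts, have no visible GFP.

1. Infect sister cultures with a reporter-only virus on the same day, to obtain controls that never encounter toxin.
2. Record both groups at the same age and uncaging settings, because both affect current size.
3. In each group, choose spines clearly touching a green terminal. This accounts for any viral preference among neuron types.
4. Compare those two sets of currents across preparations. Leave out unverified neighbors, since silent inputs among them would shrink a real difference, even with a strict GFP cutoff.
5. Report that same-dendrite pairing is lost and that network activity may differ between dishes. The design is a precaution that has not been tested directly against neighbor controls.

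If you need pairs on one cell, accept only neighbors whose terminals take up FM dye on stimulation. Otherwise, book rig time for both sets of cultures.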